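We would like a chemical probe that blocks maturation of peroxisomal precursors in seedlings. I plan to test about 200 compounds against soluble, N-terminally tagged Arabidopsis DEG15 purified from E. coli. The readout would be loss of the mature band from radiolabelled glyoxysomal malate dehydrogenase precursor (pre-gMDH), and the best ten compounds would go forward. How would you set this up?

Establish what activity you are inhibiting before you open the library. Enzyme made your way is reported to mature pre-gMDH yet leave thiolase and citrate synthase precursors untouched. Accurate pre-gMDH cleavage has been reported for an unrelated protease as well. Your ten best compounds could therefore block something other than specific presequence removal.

1. Make all three precursors with 35S label in reticulocyte lysate, and spin them for 20 min at 50,000 × g.

2. Add 10 µL enzyme to 10 µL cleared substrate, either with 2 mM Ca2+ and calmodulin or with 2.5 mM EDTA/EGTA. You will have to settle the enzyme and calmodulin concentrations yourself. Give each substrate a buffer-only tube and an inactive-enzyme tube.

3. Hold at 30 °C for 3 h or overnight, then run SDS-PAGE. The batch passes if every precursor yields a mature-sized product missing from its controls.

4. If only pre-gMDH is cut, do not discard the batch yet. Broad protease activity is the probable reason, given that some preparations digest β-casein, but feeble specific activity with poorly cleavable substrates would also fit. Rerun it beside non-denatured extracts of wild-type and deg15 knockout cotyledons.

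5. If the other precursors mature with wild-type extract alone, your preparation is defective or lacks a plant component. Another enzyme source is worth trying, or you can go to plants. If wild type cannot process a precursor, or the knockout does so equally, you have no positive control for it. Leave the batch's quality undecided and go to plants.

6. For work in plants, immunoblot dark-grown Arabidopsis cotyledons for both forms of gMDH and thiolase. There, gMDH maturation requires DEG15 and tracks thiolase maturation. Compare treated seedlings with solvent-treated wild type and the knockout, and follow up hits to learn whether they act directly on DEG15.

Screen in vitro with a batch that passes step 3. If you cannot obtain one, put the compounds on seedlings.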